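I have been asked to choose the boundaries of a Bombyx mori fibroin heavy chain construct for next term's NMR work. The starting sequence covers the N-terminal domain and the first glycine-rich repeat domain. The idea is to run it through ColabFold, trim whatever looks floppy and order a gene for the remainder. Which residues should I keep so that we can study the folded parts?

My boundaries will only be as good as the alignment behind the model. MMseqs2 finds almost nothing for these repeats, and AlphaFold2 responds with coil. If I trimmed on that basis, I would discard a whole domain without any evidence that it is disordered.

So I will leave the repeats unmasked and search UniRef90, small BFD and MGnify with Jackhmmer. I will merge the hits, require at least 50% query coverage and 20% identity, and count non-gap sequences along the fragment. That should give me hundreds of times more sequences, mostly over the repeats. I will then predict five models and compare independent runs.

With this alignment the repeats form a consistent β-solenoid, at a pLDDT of about 50. I cannot pick a precise cut from atomic details at that confidence, and the extra hits may resemble fibroin only in composition. Still, the fold gives us something to test with chemical shifts and NOE contacts under pre-spinning conditions. I will keep both domains whole in the construct and note that the proposed fold depends on the alignment.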